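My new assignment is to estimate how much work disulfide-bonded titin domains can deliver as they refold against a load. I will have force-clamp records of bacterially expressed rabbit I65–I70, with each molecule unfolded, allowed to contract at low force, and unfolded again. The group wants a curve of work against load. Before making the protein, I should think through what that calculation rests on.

Each unfolding step comes from one domain opening, and a disulfide makes it shorter. My curve therefore needs plenty of bonded domains. Three days of peroxide alone would leave these buried cysteines mainly reduced, and I would be calculating work for the wrong state.

One night at room temperature in 1 mM CuCl₂ plus 0.3% hydrogen peroxide converts the majority. I will do that, clean up by size exclusion, and check for damage by mass and aggregation. As some domains will stay reduced, I will base the curve on those giving shortened steps.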